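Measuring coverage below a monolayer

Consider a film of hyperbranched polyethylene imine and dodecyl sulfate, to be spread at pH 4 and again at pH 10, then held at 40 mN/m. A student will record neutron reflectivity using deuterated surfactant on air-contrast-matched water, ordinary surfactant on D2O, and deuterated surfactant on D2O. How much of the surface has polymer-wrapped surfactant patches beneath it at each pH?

At both pH values, the first two measurements jointly fit roughly 40% coverage, but the third resolves no patches. A universal structure therefore misrepresents one curve, although the reason is not settled.

For each pH, fit one coverage, then let each curve vary alone, down to zero. Where this clearly improves agreement, first try rescuing the single coverage with other plausible polymer distributions and proton exchange fractions. Give that curve its own value only if none succeeds. Record zero as "no structures resolved," and reserve any isotope claim until independent measurements, such as repeated ellipsometry, support it.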